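Attachments that survive preparation may fail during an assay, changing what is measured. Cultured intestinal glands can leave their dish in magnesium-free buffer, probably because their adhesion proteins need magnesium. If they leave during stimulation, less hormone is recovered from the dish, which can exaggerate the percentage secreted.

Likewise, dark gaps in fluorescent gelatin are used to measure digestion by cancer cells. Cells depleted of the enzyme Pyk2 can rip the coating, probably by pulling harder, and the rips pass for digestion. Both assays mistake displacement for biology.

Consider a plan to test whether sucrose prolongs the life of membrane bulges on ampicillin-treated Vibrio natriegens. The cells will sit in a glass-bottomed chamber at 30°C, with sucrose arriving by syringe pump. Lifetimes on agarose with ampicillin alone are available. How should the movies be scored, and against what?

Here the vulnerable attachment joins bulge to cell, and the pump supplies the force. In cephalexin-treated E. coli, even slow perfusion can extend lifetimes, probably partly because bulges break free, cease growing and persist. If Vibrio behaves similarly, which needs checking, sucrose will seem more protective than it is.

Run a sucrose-free chamber with identical drug, pumping and medium switch, and use that as the baseline instead of agarose. Image at least every two seconds. Just as rips are scored apart from digestion, record detachment apart from rupture, following bulge and body separately afterwards. Report the fraction detached in each condition, and give lifetimes both including and excluding those bulges.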